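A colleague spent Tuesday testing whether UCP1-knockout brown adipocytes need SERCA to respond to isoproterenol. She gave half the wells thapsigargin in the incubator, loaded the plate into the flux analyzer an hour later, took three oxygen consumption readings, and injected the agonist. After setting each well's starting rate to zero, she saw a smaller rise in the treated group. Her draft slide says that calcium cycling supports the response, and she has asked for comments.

Thapsigargin can increase an adipocyte's resting oxygen consumption while leaving its stimulated peak where it was. Her first readings came after treatment, so zeroing them would erase any such increase and make it look like a lost response. The slide's claim is therefore premature.

The raw traces may offer a clue, but she should repeat the run with the drug injected inside the analyzer. She needs an untreated rate (B), a rate after about an hour in 5 μM thapsigargin or vehicle (D), and the peak after 100 nM isoproterenol (P). Group means then give the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle.

If only P − D shrinks, the higher resting rate explains her finding. If P − B falls too, SERCA dependence becomes plausible, provided the cells are healthy.

Matching peaks could also reflect a respiratory ceiling or compensation. I would add parallel FCCP wells to check headroom, and seek agreement from SERCA2 knockdown and calcium chelation before rewriting the conclusion.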